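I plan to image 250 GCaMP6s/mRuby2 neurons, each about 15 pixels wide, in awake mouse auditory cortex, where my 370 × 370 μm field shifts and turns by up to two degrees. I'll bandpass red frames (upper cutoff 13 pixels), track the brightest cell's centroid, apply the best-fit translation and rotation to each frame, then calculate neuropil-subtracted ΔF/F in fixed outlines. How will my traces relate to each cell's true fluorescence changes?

Let's draw a fixed outline around one neuron. Our readout is the green light inside it, which changes both when calcium changes and when the cell slides out or a neighbour slides in. We therefore need registration to hold every cell in place.

The red channel is a good reference because it barely responds to activity. We might worry about the 13-pixel cutoff with 15-pixel cells, but a soft bandpass should still leave a trackable peak. Modest changes to it should alter positions by only a fraction of a pixel.

The number of tracked cells matters much more. One centroid gives us two coordinates, and we need three quantities: two translations and an angle. Every rotation about that cell fits equally well. Our fit will either fail or, most likely, pin that cell in place and leave the rotation uncorrected.

Two degrees is 0.035 radians, so we get 3.5 µm of error at 100 µm from the anchor, 7 µm at 200 µm and over 10 µm at distant corners. For a soma roughly 11 µm wide, the first two errors move about 40% and 75% of it outside its outline. Now imagine that no neuron changes its calcium at all. We would still see dips as somata leave and rises as brighter structures enter. Neuropil subtraction can worsen this, because the displaced soma enters the surrounding ring being subtracted.

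So our traces will be reasonably faithful near the tracked cell, but increasingly contaminated farther away whenever the field turns, with false changes of tens of percent that may correlate with behaviour. We should fit the transform to dozens of well-spread cells, two being the mathematical minimum, then check that red traces from the same outlines stay flat during movement, especially at the edges.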